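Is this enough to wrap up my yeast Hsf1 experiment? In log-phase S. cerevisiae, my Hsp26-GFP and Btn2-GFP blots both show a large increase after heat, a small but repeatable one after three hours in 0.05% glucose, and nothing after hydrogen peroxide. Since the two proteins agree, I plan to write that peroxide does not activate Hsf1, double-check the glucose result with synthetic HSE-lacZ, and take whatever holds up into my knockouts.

Not yet, because those two fusions can share a blind spot. Both may respond to heat and starvation while barely moving with peroxide. HSE-lacZ can be just as convincing with heat, yet pick up peroxide and little of starvation. You risk dismissing peroxide today and glucose next week, even if both activate Hsf1.

Make the lacZ strain in the same background and give it both treatments, alongside your fusions. Run a peroxide dose and time series that includes 3 mM for half an hour, plus a low-glucose time course. Controls need the same medium change, into 2% glucose. For each combination, work out stressed over control, using activity per milligram of protein or GFP over actin. Not every lab sees this division, so let that table decide.

Keep a stress if even one reporter responds consistently, and use that reporter in your knockouts. The proper double-check is to disable the heat shock elements in its promoter, especially since Msn2 could explain your glucose result. Should peroxide leave everything flat, write "no activation detected."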